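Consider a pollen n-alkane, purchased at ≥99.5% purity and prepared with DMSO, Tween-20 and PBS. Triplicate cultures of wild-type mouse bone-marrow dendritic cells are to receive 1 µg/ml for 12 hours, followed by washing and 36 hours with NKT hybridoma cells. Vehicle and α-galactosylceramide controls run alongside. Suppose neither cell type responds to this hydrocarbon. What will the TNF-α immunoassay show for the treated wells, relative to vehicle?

Let's follow what could put TNF-α into these wells. The dendritic cells could make it after sensing an innate stimulus, or the hybridoma could recognize a lipid on CD1d and trigger cytokine release in the coculture. We have assumed that the alkane does neither, so any difference from vehicle must come from something added with it.

Our first candidate is endotoxin, since wild-type dendritic cells are very sensitive to it and chemical purity doesn't certify its absence. At 1 µg/ml, all impurities together come to at most 5 ng/ml. That much LPS would matter, and even a hundredth of it might register. But the impurities in a purified alkane are mostly neighboring hydrocarbons, and we have no reason to expect bacterial material, as we might with a raw pollen extract. We also wash at 12 hours, discarding the early burst of TNF-α. Contamination from shared diluents would appear in the vehicle wells too.

Next we might wonder whether DMSO or Tween-20 stresses the cells. To create a difference, the solvents would have to differ between the two groups, and a matched vehicle takes care of that. They could shift the baseline, but they would shift it equally.

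So we expect the treated wells to be indistinguishable from vehicle, at a low background or near the detection limit. The α-galactosylceramide wells should rise clearly above that, confirming that the coculture can present a lipid and respond to it.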